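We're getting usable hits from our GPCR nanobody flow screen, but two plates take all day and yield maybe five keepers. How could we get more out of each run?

I'd enrich for cell binders before picking colonies, since five keepers from two plates means most of your day goes on negatives. Assuming you're screening crude preps from phage panning, I'd make these changes in order:

1. Add one or two rounds of panning on cells. Deplete on parental cells, then select on about 5 to 10 million receptor-positive cells for an hour at 4 °C. Switching host between rounds, such as HEK to CHO, reduces background binders. Stop there, because extra rounds cost diversity.

2. Put target and control cells in the same well. Label the parental cells with about 1 µM CellTrace Violet and mix them equally with receptor cells. This halves the wells if you currently run them separately and gives every clone its own specificity control.

3. Shorten the staining. Use 50,000 to 100,000 cells per V-bottom well, add extract diluted about 1:5 together with a labelled anti-tag antibody for 30 to 45 minutes on ice, and wash once or twice. Check this on a weak known hit first, because excess nanobody can soak up the antibody.

4. Collect fewer events. About 2,000 live cells per population is plenty for calling hits, and a plate sampler should finish in 20 to 40 minutes. Stain the next plate while one is running.

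5. Sequence the hits before purifying anything, and group them by CDR3 so that you follow up distinct families.

If your antigen was purified with a ligand, even one later washed out, some negatives may bind cells only with it present. The gain is uncertain, so before repanning, restain one plate with and without that exact ligand, preincubating for 30 minutes at 10 µM and keeping it saturating through acquisition. If that rescues clones you can use, screen both conditions routinely and add a cell panning arm with ligand.

If repanning isn't possible and the hit rate stays near 3%, pool four extracts per well and retest the positive pools, accepting that you may lose weak binders. If the keepers are mostly repeats, go back a round or deep sequence the pools instead. For a yeast library, sort by FACS before picking.

Try the new protocol on one previously screened plate first to confirm that it finds the same keepers.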